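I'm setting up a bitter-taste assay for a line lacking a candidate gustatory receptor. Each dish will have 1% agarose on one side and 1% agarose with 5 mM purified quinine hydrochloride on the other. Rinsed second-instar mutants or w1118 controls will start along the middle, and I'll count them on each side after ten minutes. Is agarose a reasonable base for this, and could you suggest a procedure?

Yes, agarose is the right base. It can hide avoidance in a different assay, in which larvae sit on yeast mixed with live, stationary-phase Ecc15 bacteria. They leave that food on LB or apple agar and stay on plain plates, most likely because the bacteria need feeding before they produce a deterrent. Your stimulus is a purified compound that is already present at the concentration you choose. No microbe has to make it, and larvae readily avoid quinine in plain agarose.

1. Melt one batch of 1% agarose and divide it. Let it cool somewhat, then add quinine to one portion at 5 mM, so that the two sides otherwise match.
2. Pour the halves to equal depth, leaving no ridge or gap at the join. Use the dishes soon after they set, because diffusion gradually blurs the boundary, and keep the quinine out of strong light.
3. Make some dishes with plain agarose on both sides to reveal any directional bias.
4. Collect larvae of matched age, rinse them free of food and place about twenty along the midline.
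5. Keep the temperature and lighting even, alternate which way the quinine faces, and run both genotypes in every session.
6. At ten minutes, count the larvae on each side and in a narrow central strip defined in advance. Do this blind to genotype.
7. For each dish, subtract the number on the plain side from the number on quinine and divide by the total. A negative value indicates avoidance.
8. Repeat on several days with fresh larvae, treating each dish as one replicate. Confirm on the blank dishes that the mutants crawl normally, since sluggish animals can look indifferent.

If controls avoid quinine and normally mobile mutants avoid it less, you can read that as impaired quinine avoidance. Proceed with the agarose dishes as you designed them.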